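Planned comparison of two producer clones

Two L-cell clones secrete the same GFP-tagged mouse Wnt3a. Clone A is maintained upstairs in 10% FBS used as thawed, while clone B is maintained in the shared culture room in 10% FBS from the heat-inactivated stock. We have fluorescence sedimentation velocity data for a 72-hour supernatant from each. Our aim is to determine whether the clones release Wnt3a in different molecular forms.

A direct comparison would confuse clone with serum history. Heating to 56 °C leaves serum less able to supply Wnt3a with functional afamin, so clone B should show less 7 S complex and predominantly high-molecular-weight species even if the cells behave identically.

The primary analysis will therefore use new supernatants. Both clones will be cultured with one serum lot prepared three ways: untreated, heated, and heated then supplemented with purified afamin. Samples will be centrifuged neat and detergent-free, with parental medium identifying background.

After fitting c(s) and standardizing to water at 20 °C, we will divide the area of the 7.0 S peak, and that of all faster species, by the total area. Clones will be compared only within a serum condition. The comparison between conditions will show how much heating matters for this lot, which cannot be predicted precisely, and whether afamin reverses it.

A fast fraction near one half is normal in untreated serum. A higher fraction will not disqualify either clone, because these species seem to keep their activity and come apart in the presence of Wnt-binding partners.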